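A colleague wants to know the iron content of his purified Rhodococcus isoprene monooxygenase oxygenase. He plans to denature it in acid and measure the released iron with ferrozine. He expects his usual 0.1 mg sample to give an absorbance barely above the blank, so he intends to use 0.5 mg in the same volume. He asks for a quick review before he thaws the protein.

Most people faced with a faint signal would use more protein, and here that is the right choice.

The occasion for hesitating is an activity assay in which a fixed amount of lysate provides the partner proteins. An iron-deficient preparation of this oxygenase returns propyne-treated lysate to its original rate at around 0.1 mg per mg of lysate protein, but gives a slower reaction at 0.25. His protein, however, will be denatured in acid. The color depends on how much metal is released and requires neither turnover nor partners, so five times the sample should give about five times the blank-corrected absorbance.

He should proceed as follows.

1. Measure the protein concentration, after desalting if the storage buffer contains added iron or a chelator.
2. Put replicate 0.5 mg portions into iron-free tubes and bring them to the same volume. Prepare blanks from the matching buffer.
3. Make iron standards in that buffer, spanning the expected amount, and carry standards and blanks through every remaining step.
4. Add acid and heat to release the iron. Spin down the precipitated protein and transfer equal volumes of clear supernatant.
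5. Reduce the iron with ascorbate, add excess ferrozine, and raise the pH with ammonium acetate so that the color develops.
6. When the color is stable, read the absorbance at 562 nm and subtract the blank. If a sample exceeds the linear range of the standards, repeat it at a known dilution.
7. Convert absorbance to moles of iron in the original portion, and divide by the moles of oxygenase, stating whether the result is per active site or per whole complex.

The larger sample will make the blank a smaller share of the reading and improve precision. He should go ahead with 0.5 mg per tube.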